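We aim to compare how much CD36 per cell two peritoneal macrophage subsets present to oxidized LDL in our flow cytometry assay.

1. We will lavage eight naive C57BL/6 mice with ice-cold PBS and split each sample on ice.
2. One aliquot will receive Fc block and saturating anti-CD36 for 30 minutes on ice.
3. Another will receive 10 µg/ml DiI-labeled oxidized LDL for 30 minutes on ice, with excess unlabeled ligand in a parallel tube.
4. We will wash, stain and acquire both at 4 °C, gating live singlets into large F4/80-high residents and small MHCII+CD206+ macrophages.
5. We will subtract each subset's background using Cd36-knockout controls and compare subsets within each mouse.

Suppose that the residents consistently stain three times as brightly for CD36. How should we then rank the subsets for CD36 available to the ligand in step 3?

The antibody and the ligand both meet intact cells on ice, so my first check is whether they encounter the same pool of CD36. Macrophages keep some of it in internal compartments, and a warm ligand incubation could bring that reserve to the surface while carrying bound particles inward. Surface staining would then be a poor guide to what the ligand had seen. Here the cells stay cold from lavage to acquisition, so I expect little internalization or recycling in either aliquot. The live gate also excludes leaky cells whose internal CD36 could take up antibody.

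Next I wonder whether the residents are brighter for an unrelated reason. They are large and autofluorescent, and they can bind antibody through Fc receptors, but Fc block and subtraction of each subset's own knockout background address those effects. Saturating antibody makes it unlikely that one subset is simply understained. Greater size could explain why residents carry more CD36, but the aim is the amount per cell, so I would not correct it away. Residents lost by sticking to tubes would mainly reduce the event count, and the cold should limit that too.

The ligand has more possible destinations than the antibody. Oxidized LDL can bind other scavenger receptors, and unlabeled competitor will displace it from those as well, so competition alone does not identify CD36. The knockout subtraction does that, provided the other receptors have not changed much. DiI passing into cell membranes or accumulating in lysosomes should be minor on ice. Because the aliquots are separate, the anti-CD36 cannot block ligand binding.

Could much of the stained receptor be occupied or inaccessible to a large particle? It is possible, but these are naive mice, and nothing here suggests masking selective enough to overturn a threefold difference. I would still not expect the DiI ratio to be exactly three, since one particle can engage several receptors and 10 µg/ml may not be saturating.

I would rank the large residents above the small macrophages, with roughly three times as much surface CD36 per cell available in step 3. I am confident of the order and somewhat less sure of the exact factor. The outline can go ahead as written.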